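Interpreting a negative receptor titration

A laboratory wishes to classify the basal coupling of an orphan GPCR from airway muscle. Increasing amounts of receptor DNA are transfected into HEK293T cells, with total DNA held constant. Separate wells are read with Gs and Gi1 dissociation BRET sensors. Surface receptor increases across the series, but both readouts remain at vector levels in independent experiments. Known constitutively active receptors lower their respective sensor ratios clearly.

The meaning of a flat titration depends on where the signal is measured. Cyclic AMP and CRE transcription lie downstream of adenylyl cyclase, where Gs and Gi act in opposition. A receptor activating both can leave those readouts unchanged, and resolving the matter requires varying forskolin and disabling each pathway.

Here, each sensor reports the separation of one particular G protein's subunits, before the pathways converge. Activation of both proteins would lower both ratios. Their opposing effects on cyclase do not enter the measurement, so a forskolin series or knockout comparison is unnecessary.

The standard analysis applies. Divide acceptor emission by donor emission for each well, and subtract the mean ratio of vector wells carrying the same sensor. Plot this difference against surface expression, with uncertainty calculated across independent experiments. Activation would appear as an increasingly negative value, in the direction of the positive controls.

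As neither series departs from zero, the receptor shows no detectable constitutive activation of Gs or Gi1 in these cells. The conclusion does not extend to untested G proteins, agonist responses or native muscle.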